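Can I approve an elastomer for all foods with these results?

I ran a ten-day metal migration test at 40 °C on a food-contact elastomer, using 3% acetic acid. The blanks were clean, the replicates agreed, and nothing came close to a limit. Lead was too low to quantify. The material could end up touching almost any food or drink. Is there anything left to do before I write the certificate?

Best answer: Yes, repeat the test on fresh pieces in 50% ethanol, with ethanol blanks. So far you have covered only acidic, watery foods. Although acid sounds like the worst case, some elastomers shed far more nickel or lead into ethanol. For lead the gap can top a hundredfold, enough to overturn even your pass. Compare the two liquids metal by metal and hold the bigger number against the limit. Data are too sparse to predict which formulations do this, so measure yours. Even passing both leaves oils and stronger alcohol untested.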